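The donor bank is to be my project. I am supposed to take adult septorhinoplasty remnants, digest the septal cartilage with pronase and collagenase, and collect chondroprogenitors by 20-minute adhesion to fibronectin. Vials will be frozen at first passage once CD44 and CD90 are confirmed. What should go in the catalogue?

A quick entry of "enriched progenitors" would mislead every user. Roughly half the digest adheres, and cultured septal cells gain those markers anyway. Adherent cells show no measurable lead over unsorted ones in early growth or glycosaminoglycan in unsupplemented alginate, although evidence on the fractions' collagen and bone and fat potential is contradictory.

As selection performs differently across labs, I will compare those properties in attached, unattached and unsorted cultures from our first donors. Unless selection wins on what our users need, I will bank and catalogue unsorted septal cells.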